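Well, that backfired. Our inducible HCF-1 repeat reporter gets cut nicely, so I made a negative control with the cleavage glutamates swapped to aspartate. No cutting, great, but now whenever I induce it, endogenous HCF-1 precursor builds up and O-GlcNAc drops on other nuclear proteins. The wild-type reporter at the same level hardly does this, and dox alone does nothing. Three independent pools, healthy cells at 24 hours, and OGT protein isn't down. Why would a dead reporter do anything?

Your dead reporter is most likely acting as a substrate trap for OGT. HCF-1 repeats are cleaved in the same active site that performs glycosylation, and much of their binding comes from the threonine-rich region gripping OGT's TPR domain. The cleavage glutamate weakens binding to OGT loaded with UDP-GlcNAc, so even a swap to aspartate creates a tighter, uncleavable site. Wild type gets cut and presumably released, while the mutant keeps the enzyme occupied. That would explain both effects without any loss of OGT protein, though trapping in cells is an inference that needs testing.

The quickest test is to immunoprecipitate both reporters at matched expression and blot for OGT, expecting more with the mutant. Keep UDP-GlcNAc in the buffers, since omitting it or using UDP can mask the difference. Tag position matters, because the wild-type fragments separate. The more decisive experiment is to change threonines 17, 19, 21 and 22 to alanine in every repeat of the aspartate construct. If it's a trap, losing OGT binding should restore both HCF-1 processing and O-GlcNAc. Modest OGT overexpression should also relieve it.

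A related possibility is that the uncut reporter competes as an abundant glycosylation substrate, particularly if it includes flanking HCF-1 sequence. Probe the same IPs for O-GlcNAc, and trim the flanks if the mutant is heavily modified, checking that trimmed wild type still gets cut. It could also simply accumulate more in the nucleus despite equal total expression, which tag staining will reveal and lower induction should fix.

For the next run, try 0, 10, 30, 100 and 1,000 ng/mL dox at 6, 12 and 24 hours, and use the lowest, shortest induction that gives a readable signal. Include wild type, since it seems to have a slight effect too. Blot for OGA alongside, because it tends to fall when O-GlcNAc is low, and that compensation can mask inhibition later.

For your routine negative control, I'd use the threonine mutations with the glutamates kept, backed up by a repeat deletion. Confirm that it stays uncut and leaves endogenous HCF-1 alone. If it still interferes, fall back on a single repeat, or use wild type with OSMI-4 to show OGT dependence, accepting its global effects. Keep the aspartate pools, though, as you may have made a useful inducible OGT inhibitor.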